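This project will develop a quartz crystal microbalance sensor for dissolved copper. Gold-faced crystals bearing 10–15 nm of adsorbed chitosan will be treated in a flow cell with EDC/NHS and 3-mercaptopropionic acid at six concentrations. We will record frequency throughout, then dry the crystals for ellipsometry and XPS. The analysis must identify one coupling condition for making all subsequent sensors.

The natural first analysis would select the crystal with the most sulfur. We will not use that ranking, because concentrated thiol may replace chitosan on the gold electrode, adding sulfur while removing the sensing layer. Frequency cannot resolve this alone, since it combines attachment, loss and changes in hydration.

1. Verify a pH near 6.5 in every complete feed, and run buffer-only, EDC/NHS-only and thiol-only crystals.
2. Decide eligibility before examining loading. Exclude conditions whose dry thickness falls below the buffer-only value by more than replicate scatter. An accompanying increase in Au 4f indicates detachment.
3. Also exclude conditions with gold thiolate near 162 eV. Its absence will never reverse an exclusion, because this signal lags behind thinning.
4. For eligible crystals, plot total sulfur multiplied by the 164 eV area fraction. Select the lowest concentration at which the curve flattens, using the thiol-only crystal to assess adsorption.
5. Remeasure thickness and sulfur after prolonged flow of sample buffer.

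Evidence for displacement is indirect and narrow, so our own series will set the limit for this reagent.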